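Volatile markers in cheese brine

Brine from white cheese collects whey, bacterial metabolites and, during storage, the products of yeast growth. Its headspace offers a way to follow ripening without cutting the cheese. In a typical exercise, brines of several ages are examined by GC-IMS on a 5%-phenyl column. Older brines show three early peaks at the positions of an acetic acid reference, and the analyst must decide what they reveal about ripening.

A positional match is only a starting point. On certain setups, ethyl acetate occupies two of the acid's positions and diacetyl the third. Moreover, fermented dairy containing some 700 mg/L of acetic acid may show no acid peaks at all. Matching alone can thus overstate the acid and conceal two aroma compounds. Findings differ among laboratories, and salt alters headspace composition, so test the behavior in your own brine.

Begin with separate standards of these three compounds and ethanol. Then perform the essential control: assay the old brine, and measure a low-yeast brine containing at least as much acetic acid at similar salt content and pH. Absent peaks argue against the acid. In that event, take its concentration from the assay, and tentatively reassign only peaks that agree with the ester or diacetyl standard.

When diacetyl overlaps the acid, a polar column should separate them. A suitably rated drift tube near 120 °C may also work, but use the lowest effective temperature because heat adds noise. Verify the new conditions with all standards and an ethanol-rich brine.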